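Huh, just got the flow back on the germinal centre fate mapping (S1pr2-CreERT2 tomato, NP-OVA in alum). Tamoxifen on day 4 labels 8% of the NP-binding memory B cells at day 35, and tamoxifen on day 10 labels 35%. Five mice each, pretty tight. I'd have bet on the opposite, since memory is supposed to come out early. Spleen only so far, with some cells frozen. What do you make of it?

My bet is that day 4 tamoxifen simply labelled far fewer germinal centre (GC) cells. GCs are barely forming then and S1pr2 is only coming on, whereas by day 10 most GC cells express it strongly. The label is also inherited, so each pulse reports output from then until day 35, rather than memory made on that day.

Your result is therefore compatible with early memory. Much of that arises without entering a GC and would sit among the 65% that day 10 leaves unlabelled.

I'd check three things, in this order.

1. Gate NP-binding GC cells in your existing files and compare their tomato fraction with that of memory in each mouse. Roughly 20% versus 85% GC labelling would explain your whole difference. Similar GC labelling in both groups would be surprising, and I'd then look for direct labelling of existing memory on day 10.
2. Confirm that tomato-positive memory cells are CD38-high and GL7-negative, since a little GC contamination could inflate the 35%.
3. Stain the frozen cells for IgM, IgG1, CD73, CD80 and PD-L2. Early, GC-independent memory should make the unlabelled fraction richer in IgM and poorer in CD73.

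To measure timing directly, pulse on days 7, 10 and 18, with some mice taken two to three days after each pulse to establish starting labelling.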